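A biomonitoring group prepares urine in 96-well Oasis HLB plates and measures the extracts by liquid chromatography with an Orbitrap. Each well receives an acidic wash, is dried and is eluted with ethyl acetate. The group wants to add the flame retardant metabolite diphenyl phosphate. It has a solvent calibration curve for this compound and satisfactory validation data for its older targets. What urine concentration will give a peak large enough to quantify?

Let C be the urine concentration, F the concentration factor and k the solvent calibration slope. A fraction R survives extraction, and the matrix multiplies its signal by M. Equivalent amounts then give three areas:

- A solvent standard gives S = kFC.
- An extract spiked after elution gives B = kFCM.
- Urine spiked before loading gives A = kFCMR.

Dividing yields **R = A/B** and **M = B/S**. Reaching a quantifiable area Q therefore requires **C = Q/(kFRM)**.

Borrowing R from the older targets is unsafe because it belongs to a particular analyte, sorbent and solvent sequence. With this sequence, HLB can return only around a tenth of some acidic or phenolic compounds, making the required concentration tenfold higher. Diphenyl phosphate is vulnerable to large losses, and Bond Elut Plexa may do far better. For polar neutrals, the order can reverse. Evidence is sparse and the mechanism unproven, so R must be measured.

1. Obtain A and B in triplicate, with blanks, for all targets in pooled urine on at least two plate chemistries.
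2. Compute percentage recovery as 100 × A/B. Native analyte adds to both areas, so use a labeled analog when it is present. Results far above 100% suggest interference.
3. Trace the missing fraction, 1 − R. Analyte in the load effluent or wash was poorly retained. Analyte released by a second elution with methanol or ammoniated methanol was incompletely eluted.
4. Improve a small R through another sorbent or eluent, since C cannot be raised in real specimens. Where targets conflict, prioritize those needing the most sensitivity and assign the poorly recovered ones their own labeled standards.
5. Try to improve M by raising the wash methanol in five-point increments, stopping before any R falls.
6. Measure M in dilute and concentrated urines, set spikes from the product RM, and confirm precision at the low end.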